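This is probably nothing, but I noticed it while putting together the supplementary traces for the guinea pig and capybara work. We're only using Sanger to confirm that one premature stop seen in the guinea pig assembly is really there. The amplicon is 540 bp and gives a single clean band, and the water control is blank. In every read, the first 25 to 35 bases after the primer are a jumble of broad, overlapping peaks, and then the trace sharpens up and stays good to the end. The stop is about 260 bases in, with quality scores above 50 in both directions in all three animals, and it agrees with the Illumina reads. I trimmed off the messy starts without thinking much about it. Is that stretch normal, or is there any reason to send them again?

Yes, that stretch is normal, and there is no reason to send them again. The first 20 to 40 bases of a Sanger read are usually unreadable because the shortest fragments separate poorly in the capillary, so trimming them was right. Your stop sits in the best part of the read, and quality above 50 on both strands in three animals, with Illumina agreement, confirms it.

For the supplement:

1. Show about 10 to 15 bases either side of the stop, forward and reverse for each animal, with the codon and reading frame marked.
2. Give the assembly version and coordinate in the legend, and note if the reverse traces are reverse complemented.
3. Say in the methods that low-quality ends were trimmed, and keep the original trace files to deposit with the data.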